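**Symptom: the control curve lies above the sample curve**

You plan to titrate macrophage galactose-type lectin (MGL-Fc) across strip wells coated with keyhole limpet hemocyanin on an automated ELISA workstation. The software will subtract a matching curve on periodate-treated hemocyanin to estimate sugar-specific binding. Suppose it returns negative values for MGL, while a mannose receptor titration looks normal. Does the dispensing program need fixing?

**Cause:** Expect this pattern even with perfect dispensing. Periodate treatment of this hemocyanin raises MGL binding in coated wells and lowers mannose receptor binding. The software is subtracting a chemically modified ligand as though it were sugar-free background.

**Action:** Switch off that subtraction for both receptors. Coat native, oxidized and PNGase F-treated strips at equal concentration and titrate each receptor across all three. The digest retains some glycan, so use blocked, uncoated wells as blanks. Expect its MGL curve to resemble native, and report the elevated oxidized curve separately as an effect of periodate.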